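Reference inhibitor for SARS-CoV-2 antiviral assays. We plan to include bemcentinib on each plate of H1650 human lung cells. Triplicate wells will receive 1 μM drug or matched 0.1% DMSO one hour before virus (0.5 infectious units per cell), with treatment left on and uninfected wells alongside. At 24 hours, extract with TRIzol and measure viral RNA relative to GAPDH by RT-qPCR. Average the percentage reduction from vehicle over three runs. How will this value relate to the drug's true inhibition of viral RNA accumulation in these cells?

Bemcentinib can damage cells, but substantial toxicity generally takes several micromolar or longer exposure. At 1 μM for 24 hours it should be slight, and normalising to GAPDH largely corrects for modest cell loss. Your uninfected wells would reveal a large fall in GAPDH, while the 0.1% DMSO is matched.

Besides inhibiting AXL, the drug is a lipophilic weak base that accumulates in endosomes and lysosomes, which could itself hinder viral entry. That would complicate a claim about AXL, but it still counts as real inhibition of viral RNA accumulation.

TRIzol also recovers RNA from leftover inoculum, adding a background that the drug cannot suppress. If that were 5% of the vehicle signal, a true 80% inhibition would read as 76%. It would matter greatly only if replication were barely above input, whereas 24 hours of productive infection should put it well above what remains after removing the medium.

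Your average should therefore closely reflect the true inhibition of viral RNA accumulation in H1650 cells at this dose and time, perhaps slightly understating it. It is a reasonable plate reference as planned.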